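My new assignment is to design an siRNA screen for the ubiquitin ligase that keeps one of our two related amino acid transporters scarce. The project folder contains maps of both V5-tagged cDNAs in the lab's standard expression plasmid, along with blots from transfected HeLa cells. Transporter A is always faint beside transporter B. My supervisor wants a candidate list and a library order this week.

Every blot in that folder comes from a single backbone. A plasmid can suppress one coding sequence while sparing its relative, so I could be hunting a ligase to explain a gap that another vector would close.

Before ordering, I'll reclone both transporters into a vector with a different 5′ untranslated region, retaining their tags and Kozak sequences. I'll measure loading-corrected A/B for the old and new pairs in parallel. If the levels converge, the screen loses its rationale. If A remains scarce, I'll check mRNA and turnover before choosing ligases.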